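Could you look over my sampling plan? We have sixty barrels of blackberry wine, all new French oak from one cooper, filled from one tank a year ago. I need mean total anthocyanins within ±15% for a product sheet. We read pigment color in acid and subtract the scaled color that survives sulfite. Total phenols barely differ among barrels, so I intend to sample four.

Four barrels could give a mean uncertain by ±60%. As pigment polymerizes, your subtraction leaves a small remainder whose between-barrel coefficient of variation (CV) can reach 30–50%, ten times that of phenols. Those figures rest on limited grape wine evidence, so measure yours.

First, assay the same individual barrel samples by your method and by HPLC or pH differential. The alternatives can give CVs of 3–10%, for unknown reasons. Then solve n = (t × CV/15)², using 95% t with n − 1 degrees of freedom. A 40% CV requires about thirty barrels, whereas 10% requires five.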